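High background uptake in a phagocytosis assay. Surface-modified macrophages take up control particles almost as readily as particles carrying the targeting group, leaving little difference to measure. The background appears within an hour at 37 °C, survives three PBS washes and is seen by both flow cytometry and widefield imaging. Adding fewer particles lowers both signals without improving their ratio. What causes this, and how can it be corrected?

The likeliest cause is the macrophages' own scavenger and opsonin receptors swamping the targeted route. Compare modified and unmodified cells, with and without serum, including a 4 °C control.

1. If unmodified cells show the same background, the particles are probably sticky. Block with 1% BSA or, better, use PEGylated, near-neutral particles.
2. If background falls without serum, opsonization is responsible. Run the assay serum-free.
3. If it persists at 4 °C, particles are stuck outside. Quench accessible green dyes with trypan blue, or use pHrodo.
4. If only modified cells show it, reduce the labeling reagent and check for endotoxin. If you use an adamantane sugar, the tag itself may be raising uptake, since it can activate RAW 264.7 cells. Check by pretreating unmodified cells for 48 hours with amantadine or the untagged sugar.

Also shorten uptake to 15 minutes, since background can catch up within an hour. Failing that, bind for 30 minutes on ice, wash, then warm. If targeted particles bind no better, check that both partners are accessible.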